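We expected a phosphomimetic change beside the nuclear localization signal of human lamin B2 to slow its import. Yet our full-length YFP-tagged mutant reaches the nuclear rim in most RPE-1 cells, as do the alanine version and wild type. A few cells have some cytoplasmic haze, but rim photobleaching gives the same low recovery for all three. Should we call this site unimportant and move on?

Make three more constructs first. Block farnesylation in the wild type, the alanine mutant and the phosphomimetic by swapping the CaaX cysteine for serine. The farnesyl group ties lamin B2 to membranes, and that could give a defective mutant both a convincing rim and low recovery.

Transfect all six into RPE-1 cells, with free YFP as a mobility control, and choose cells of similar intensity. At 24 and 48 hours, sort about 200 cells per construct into nuclear, cytoplasmic or mixed, requiring at least 75% of the signal for either of the first two. Repeat the bleaching compartment by compartment. Always use the wild type with the matching tail as your baseline, because even normal lamin targets the rim less well without its lipid.

If the phosphomimetic becomes largely cytoplasmic while unanchored wild type enters the nucleus, the anchor was probably covering an import or retention defect. Such masking has only slender support, from a fly lamin, so this is a real test. If both sets look normal, your negative result is stronger, although native lamins could still compensate.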